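A peanut protein that binds the sugar structure Core 1 can still faintly stain human cells lacking COSMC, a chaperone supposedly indispensable for making it. The stain probably marks real product, made with inefficient help from the related COSMC2.

In bacteria, the enzyme DsbA links sulfur atoms within proteins. Some targets become linked even without it, probably by air, and their reliance on it shows clearly only when oxygen is limited. Both cases teach that a finished product carries no record of what made it.

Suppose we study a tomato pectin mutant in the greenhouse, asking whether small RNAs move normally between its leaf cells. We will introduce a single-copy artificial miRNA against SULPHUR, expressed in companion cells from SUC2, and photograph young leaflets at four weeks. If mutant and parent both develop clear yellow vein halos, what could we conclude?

Halos, too, are a product with more than one possible origin, so one route may conceal damage to another.

| Case | Route impaired | Likely alternative | What persists |
|---|---|---|---|
| Human cells | COSMC | COSMC2 | Faint staining |
| Bacteria | DsbA | Air | Sulfur links |
| Leaf | Possibly secondary plasmodesmata, formed across existing walls | Primary plasmodesmata and phloem | Halos |

We could conclude that RNA arrives, but not that local movement is normal. Arabidopsis movement mutants can keep their halos, probably through phloem delivery. In tomato, this is a suspicion to test.

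We cannot withdraw phloem as we can oxygen, so the test changes where the RNA starts. Express it from ATML1, confirming that this promoter is epidermal in tomato, and cross the same insertion into the mutant. Bleaching should now require passage through secondary plasmodesmata. Partial blade regreening with intact epidermal silencing would point to a defect that the halos hid. Even if the mutant has less miRNA overall, compare its mesophyll/epidermis ratio with the parent's, and keep investigating movement if it is lower.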